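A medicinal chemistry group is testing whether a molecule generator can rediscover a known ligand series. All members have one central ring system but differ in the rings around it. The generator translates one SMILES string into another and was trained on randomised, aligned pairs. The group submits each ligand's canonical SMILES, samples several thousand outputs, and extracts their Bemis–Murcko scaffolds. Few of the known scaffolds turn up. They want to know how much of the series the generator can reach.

**1. Does this run show the generator's limit?**

Probably not. Aligned training pairs often begin identically, so a model writing left to right appears to copy early atoms and edit later ones. Canonical strings often begin in a substituent, protecting what should vary and exposing the core.

**2. What should the group change?**

They should write the core first, which may raise sampled recall severalfold. Match the core, shuffle atoms with RDKit's RenumberAtoms, and write SMILES with canonical=False. Keep one string per ligand whose _smilesAtomOutputOrder opens with the matched atoms, or completes them soonest. Sample thousands of outputs at temperature 1.2. Forcing the opening core tokens as the decoder's prefix may add a smaller gain, provided the positions to be varied stay open.

**3. How would they know it helped?**

The evidence is thin, so they should compare canonical, randomly rooted, core-first and forced inputs at equal budgets. For each input, divide distinct known scaffolds recovered by those known, excluding its own from both, and then average. This recall and core retention should both rise.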